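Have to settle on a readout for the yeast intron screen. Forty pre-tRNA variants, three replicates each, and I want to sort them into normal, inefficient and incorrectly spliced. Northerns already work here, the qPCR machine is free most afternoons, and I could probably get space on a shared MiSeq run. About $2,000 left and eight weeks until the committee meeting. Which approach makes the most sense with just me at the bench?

I'd use Northerns for the screen, then one small MiSeq pool to check the junctions. Northerns already work for you and show precursor, mature tRNA and stalled intermediates together, but can miss a splice that's off by a nucleotide or two. I'd skip qPCR, because tRNA structure and modifications bias reverse transcription, and it won't reliably separate incorrect splicing from poor splicing.

Spend week one piloting both assays with wild type, a known defective variant and empty vector. Above all, check that you can distinguish your spliced product from endogenous tRNA. Once the intron is gone they may be identical, in which case you need a marked exon or a strain lacking the matching copies. Book the MiSeq space now.

In weeks two to four, make hot phenol preps in batches of 24 and run eight to ten 10% urea gels, with wild type on each and replicates on different blots. Probe for the exon, then the intron, then 5S. Score mature signal as a fraction of mature plus precursor, setting your cutoff from the wild-type scatter. Check mature signal against 5S too, since an unstable precursor can look efficiently spliced.

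By week five, submit barcoded RT-PCR amplicons from the same RNA for all forty variants, including the normal-looking ones. A few thousand spliced reads each is plenty. Use them to identify junctions rather than measure efficiency, and compare with wild type, because modifications near the anticodon can mimic mutations or small deletions. Call a variant inefficient if the junction is right but the mature fraction is low, and incorrect if it has reproducibly wrong junctions or wrongly sized products.

Allow roughly $600 for blots and $900 for primers and sequencing, pending a quote. That leaves $500 and the last three weeks for analysis and repeats. If the MiSeq slot falls through, Sanger sequence the gel-purified spliced RT-PCR products. You'll miss minor products, but catch predominant missplicing in time for the committee.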